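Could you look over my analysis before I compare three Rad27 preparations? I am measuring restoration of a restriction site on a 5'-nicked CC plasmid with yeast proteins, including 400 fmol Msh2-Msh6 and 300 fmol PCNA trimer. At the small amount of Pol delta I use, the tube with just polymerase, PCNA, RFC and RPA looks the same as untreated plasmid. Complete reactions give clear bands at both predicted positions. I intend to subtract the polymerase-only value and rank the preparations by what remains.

Go ahead and subtract that value, then rank the preparations at matched Rad27 doses within the linear range. This subtraction misleads when Pol delta is plentiful enough to restore the site by strand displacement, because a slight excess of Msh2-Msh6 over PCNA removes most of that background from the other tubes. Your polymerase-only reaction matches untreated plasmid, so you have no such product to lose. Expect Msh2-Msh6 without nuclease to sit at the same baseline, and keep your current protein amounts.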